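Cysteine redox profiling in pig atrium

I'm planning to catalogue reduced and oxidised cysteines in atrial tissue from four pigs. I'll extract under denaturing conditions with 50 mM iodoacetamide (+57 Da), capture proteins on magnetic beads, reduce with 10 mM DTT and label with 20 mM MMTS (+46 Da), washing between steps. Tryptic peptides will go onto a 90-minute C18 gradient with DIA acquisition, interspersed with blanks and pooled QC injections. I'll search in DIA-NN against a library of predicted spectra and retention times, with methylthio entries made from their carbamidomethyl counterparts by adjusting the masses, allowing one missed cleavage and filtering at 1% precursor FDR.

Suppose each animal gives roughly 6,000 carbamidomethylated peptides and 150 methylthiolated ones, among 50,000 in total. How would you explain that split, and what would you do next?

Let's put the numbers up first: 150 out of 6,150 is about 2.4% of cysteine peptide identifications. We expect reduced cysteines to dominate inside cells, but atrium also contains disulfide-rich matrix, surface and plasma proteins, and a partly oxidised site can appear in both lists. So 150 looks low, and these counts do not measure occupancy anyway.

Now let's see how each form gets identified. The carbamidomethyl entry has a retention time predicted for its own chemistry. The methylthio entry has a new mass but inherits that same time. We have replaced a polar amide with a much more hydrophobic methyl disulfide, so the real peptide elutes later, by roughly five to ten minutes on this gradient, and more with two cysteines. DIA-NN typically searches within a few minutes of the expected time, using a calibration dominated here by unmodified and carbamidomethylated peptides. Most methylthio peaks would therefore fall outside the window. Our 1% FDR says nothing about missed peptides, and every pig and pooled QC would reproduce the loss.

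Could the chemistry also lose them? Leftover DTT could consume MMTS or strip the label, but after washing it should be far below 20 mM MMTS. Provided we add no reductant during digestion, that is unlikely to explain a large deficit.

So we should read the split as a real excess of reduced cysteine, probably greatly exaggerated by the library's retention times. Next we re-search the existing files with methylthio retention times from a model that supports the modification, or with a much wider window as a diagnostic. We should see more methylthio identifications, eluting consistently after their carbamidomethyl partners. A fully reduced, MMTS-labelled aliquot run by DDA on the same gradient would give us an empirical library and check the labelling. We should then recheck the original 150 and estimate site oxidation from paired intensities, calibrated for the two labels' different responses.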